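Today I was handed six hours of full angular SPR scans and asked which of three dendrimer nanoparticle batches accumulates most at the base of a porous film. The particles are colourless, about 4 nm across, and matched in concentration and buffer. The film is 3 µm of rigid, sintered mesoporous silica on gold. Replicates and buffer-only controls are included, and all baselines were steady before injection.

Can I trust the resonance angle here? It misleads in living biofilms, where loosening near the gold can lower it for hours while particles arrive. There I would follow minimum reflectivity. This film is sintered silica, though, so it cannot loosen that way, and particles displacing buffer in its lowest pores should simply raise the refractive index.

I will use the ordinary angle analysis. I will fit each dip, calculate Δθ = θ(t) − θ(injection), subtract the buffer control, and rank the batches by their sustained increase, allowing for replicate variation.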